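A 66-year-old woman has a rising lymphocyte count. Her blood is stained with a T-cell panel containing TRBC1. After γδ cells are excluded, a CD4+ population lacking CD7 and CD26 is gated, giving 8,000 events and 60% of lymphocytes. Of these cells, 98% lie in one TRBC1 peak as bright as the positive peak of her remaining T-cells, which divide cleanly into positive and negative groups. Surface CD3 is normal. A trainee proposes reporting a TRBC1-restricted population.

Question 1. When is staining for TRBC1 alone liable to suggest a clone falsely?

The danger arises when a subset stains dimly, between the negative and positive peaks. That pattern is a common artefact, also seen in benign samples, and gating on it makes the reasoning circular. Such a subset remains indeterminate until it is independently gated and assessed with TRBC1 and TRBC2 together or another clonality assay.

Question 2. Does that concern apply to this woman?

It does not, because her suspect cells are as bright as her normal TRBC1-positive cells. There is no dim subset to resolve. The population was also selected through other antigens, comfortably exceeds 200 events, and has a well-separated internal control.

Question 3. What should the trainee report?

The trainee should go ahead, since 98% is well beyond the 85% threshold for restriction. Suitable wording is: "An aberrant CD4+ population comprising 60% of lymphocytes is TRBC1-restricted, supporting clonality." Adding TRBC2 is unnecessary for this conclusion. Classifying the disorder still requires morphology, the full phenotype and clinical findings.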